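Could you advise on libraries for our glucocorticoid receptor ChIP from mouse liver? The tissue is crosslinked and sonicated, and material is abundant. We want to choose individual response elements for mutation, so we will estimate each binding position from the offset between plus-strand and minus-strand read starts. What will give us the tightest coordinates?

Most people would reach for on-bead Tn5 tagmentation, expecting cuts nearer the receptor. However, it scatters both strands' 5′ ends onto both sides of the site and can favor longer fragments, blurring the offset you need. Sonicated fragments span the crosslink, so their original ends bracket it. Keep those ends by shearing short, eluting, reversing crosslinks and purifying, then end-repairing, A-tailing and ligating adapters before PCR. Call each site midway between the two strand modes. Few factors have been examined, so confirm in a pilot that the strands separate around isolated motifs.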